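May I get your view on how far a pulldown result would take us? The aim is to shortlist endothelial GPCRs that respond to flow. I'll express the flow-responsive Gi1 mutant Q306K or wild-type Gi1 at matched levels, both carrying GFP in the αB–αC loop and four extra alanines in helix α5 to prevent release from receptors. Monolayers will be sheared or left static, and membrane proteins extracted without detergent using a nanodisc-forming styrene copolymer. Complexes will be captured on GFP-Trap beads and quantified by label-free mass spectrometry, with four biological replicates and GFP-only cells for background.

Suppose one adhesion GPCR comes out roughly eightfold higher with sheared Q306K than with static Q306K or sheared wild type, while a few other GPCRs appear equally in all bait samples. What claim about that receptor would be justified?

I start with what each comparison removes. Sheared against static Q306K holds the bait constant, so the difference depends on flow. Sheared Q306K against sheared wild type holds flow constant, so a general rise in receptor abundance or extractability is a poor explanation. The GFP-only cells cover sticking to the tag and beads.

I do wonder whether the insertions could keep the baits from the plasma membrane. However, Gi1 is targeted by its N-terminal lipid modifications and association with Gβγ, which an internal GFP in the helical domain is placed to preserve. The α5 extension alters release from receptors and leaves those targeting features intact. Both baits carry the same insertions, so mislocalisation would have to be specific to both the mutation and shear to create an eightfold difference. Equal recovery of other GPCRs, provided it exceeds the GFP-only background, also suggests comparable access to receptors. I consider that explanation unlikely.

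Next I think about what capture physically means. A nanodisc can carry a neighbouring protein along with the bait, so recovery alone does not prove contact. Still, the discs are small, the bait is designed to trap activated receptors, and the other GPCRs stay level, so selective coupling is the likelier reading. The experiment cannot tell me whether the receptor feels force itself or is activated by another sensor, but either would qualify it for a shortlist.

I would claim that this adhesion GPCR shows shear-induced, Q306K-selective association with the Gi1 trap, making it a strong candidate flow-responsive receptor. The others look like constitutive partners under these conditions. That meets your aim and puts it first in line for reciprocal pulldown and knockdown under flow, while direct force sensing and a requirement in endothelial flow responses remain to be tested.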